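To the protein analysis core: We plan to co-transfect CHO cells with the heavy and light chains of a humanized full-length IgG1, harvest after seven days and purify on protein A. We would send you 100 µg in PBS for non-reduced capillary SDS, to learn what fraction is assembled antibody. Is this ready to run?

You will be identifying a product by size, which misleads when a related form travels with it. A histone that has lost only the tip of its tail, for example, can pass for uncut protein on a gel.

The related form here would be a heavy-chain homodimer, which some humanized sequences secrete even when light chain is supplied. In a Fab preparation it hides, because both species weigh about 50 kDa and behave alike in CH1 capture, light scattering, gels and melting.

Hiding on our instrument requires matching sizes, and your chains are full length. A homodimer would be about 100 kDa against 150 kDa for IgG, and would give its own peak. Send the sample as planned, and we will report the IgG peak as a fraction of the total.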